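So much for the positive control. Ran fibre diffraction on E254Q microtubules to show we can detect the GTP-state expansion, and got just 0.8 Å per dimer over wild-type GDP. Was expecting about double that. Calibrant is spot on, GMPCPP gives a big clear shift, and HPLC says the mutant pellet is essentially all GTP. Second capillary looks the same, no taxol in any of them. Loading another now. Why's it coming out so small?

Your 0.8 Å is very likely real. Pure E254Q retains GTP but expands only about half as much as better cap mimics, probably because even a small change between dimers is amplified when repeated throughout the lattice.

Use GMPCPP as your positive control, since it already shows you can detect expansion. For a GTP-bound one, try 20% E254Q with 80% E254N, which breaks that repetition and should give roughly your expected shift. That ratio is for human α1B/βIII, so tune it to wild-type growth speed, then check for wild-type-like nucleation and straightness. Pure E254A or E254N also expands, but mimics the cap less faithfully.

If doubts remain, check in this order:

1. Compare the 1 nm layer line profiles. A sharp, shifted peak supports an intermediate lattice, while broadening or a shoulder suggests mixed compact and expanded regions.
2. Rerun your GDP reference if it differs in isotype, buffer or temperature, since a longer baseline shrinks the difference.
3. Add taxol to spare mutant. Further expansion shows it can lengthen, though no change is inconclusive.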